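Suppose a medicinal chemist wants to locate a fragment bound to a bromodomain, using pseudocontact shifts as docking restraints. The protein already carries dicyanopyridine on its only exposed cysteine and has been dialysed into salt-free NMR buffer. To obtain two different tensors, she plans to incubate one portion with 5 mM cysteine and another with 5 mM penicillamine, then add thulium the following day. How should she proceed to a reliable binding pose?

The pose depends on complete metal sites, which her incubations are unlikely to produce. Protein-bound dicyanopyridine condenses far more reluctantly than related ligations suggest. Dilute cysteine generally leaves both nitriles untouched without salt, and one untouched with it.

She should react each portion, at 50 µM, with **0.5 M aminothiol plus 300 mM NaCl** in 50 mM Tris-HCl and 10 mM TCEP, pH 7.5, for 30 minutes at 25 °C. Because salt sensitivity may vary, she should confirm total gains of 335 Da (cysteine) and 391 Da (penicillamine) before restoring NMR buffer and collecting restraints.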